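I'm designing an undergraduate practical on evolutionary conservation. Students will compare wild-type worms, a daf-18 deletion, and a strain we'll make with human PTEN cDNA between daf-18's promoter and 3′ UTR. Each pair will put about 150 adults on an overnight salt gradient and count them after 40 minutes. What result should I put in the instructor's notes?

Your demonstration needs the human protein to be both capable and present in sufficient quantity. Borrowing the host gene's regulatory sequences seems to guarantee the quantity, but a foreign message can be made without yielding a useful dose.

With these strains, expect wild type to approach the salt and both others to avoid it. This PTEN knock-in acts like a deletion despite making full-length mRNA, with low protein a plausible but unconfirmed explanation. Your students would infer that the function isn't conserved, which is wrong.

To show conservation, make the single-copy strain with the daf-18 promoter, GFP::T2A, PTEN and the unc-54 3′ UTR, leaving the selection cassette behind it. Keep every element, since the decisive one is unknown. Your notes can then predict a shift toward wild type, possibly partial. Pilot it before term, and have students pool plates as replicates.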